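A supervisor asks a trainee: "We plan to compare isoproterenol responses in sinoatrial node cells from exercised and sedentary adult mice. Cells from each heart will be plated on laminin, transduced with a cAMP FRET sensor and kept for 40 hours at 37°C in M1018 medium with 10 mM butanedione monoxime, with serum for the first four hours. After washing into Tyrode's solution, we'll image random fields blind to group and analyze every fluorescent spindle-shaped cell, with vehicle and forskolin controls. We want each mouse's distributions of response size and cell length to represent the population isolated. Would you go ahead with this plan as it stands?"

We want the cells we measure to stand for the cells we isolated, so let's start with the fresh suspension. It contains spindle-shaped, elongated and branched pacemaker cells, along with atrial myocytes and nonmyocytes. Only some attach to laminin, and the rest leave when we remove the serum at four hours. Over the next 36 hours, some attached cells die, while others shorten or round up, as adult myocytes tend to in culture. Of those remaining, we count only the ones that express the sensor and still look like spindles.

Does butanedione monoxime protect us? It suppresses contraction and limits hypercontracture, but we cannot assume it preserves nodal cell shape for 40 hours. Its acute effects on excitability are less worrying, since they largely reverse on washing into Tyrode's. Ratiometric FRET handles moderate differences in expression, and vehicle and forskolin tell us about drift and sensor responsiveness.

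Random fields and blinding prevent us from choosing favorites, but they can only sample what remains. A living cell that has rounded is excluded, and one that has partly retracted is included at the wrong length. Thus both membership and the measurement itself can change. Exercise may alter cell size and tolerance of isolation, so these effects need not cancel between groups. Even identical losses in both groups could distort the distributions we set out to describe.

How large the distortion is in this medium is uncertain, but the risk bears directly on our aim, so we would not go ahead unchanged. We would first pilot cells from both groups, recording lengths and shapes at isolation and tracking gridded fields through to 40 hours to see which become eligible for analysis. In the main study, we would measure length in a fresh aliquot from each mouse. Unless the pilot shows little selection or remodeling, our response distributions will describe only the cultured, transduced cells that kept their shape.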